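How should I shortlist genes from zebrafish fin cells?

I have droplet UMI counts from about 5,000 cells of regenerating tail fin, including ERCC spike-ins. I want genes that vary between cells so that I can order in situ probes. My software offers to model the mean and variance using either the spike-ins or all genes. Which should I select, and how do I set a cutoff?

Take out the ERCCs and calculate a Poisson baseline in place of either fit. In droplets, technical noise in endogenous genes is close to Poisson once you allow for each droplet's total. Spike-ins can be much more erratic, so their curve may hide good probe targets.

Fitting variance = μ + φμ² to your own genes also overshoots, because φ absorbs biology and, with raw counts, differences in depth. Abundant genes lose most. At a mean count μ of ten, an unnecessary φ of 0.1 doubles the baseline.

1. With the spike-ins gone, sum the counts in each of your n cells to get N_i.
2. Turn each gene's counts k_i into fractions, X_i = k_i/N_i. Do not log them.
3. Find the pooled mean, M = Σk_i/ΣN_i.
4. Find the weighted variance, V = ΣN_i(X_i − M)²/(n − 1).
5. Score the gene by V/M. Pure sampling gives about one, with no zero inflation needed.
6. Draw many simulated datasets from Poisson(N_i × M) and rescore them. Use the frequency of ratios at least as large as yours to estimate p-values, then apply Benjamini–Hochberg correction.
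7. Check that abundant hits also clear roughly 1 + 0.01μ, since a little extra technical variance may remain. Favour large ratios, as many genes may be significant.

The evidence for this baseline is limited and not every lab finds the same, so plot V against M on log axes before ordering. Faint genes should hug the identity line. An excess that grows with expression is expected in tissue, and you should not refit it away. If you can, run homogeneous fin RNA through the device, which should follow the line almost throughout. That control cannot reveal uneven cell lysis, so your in situs will still be useful confirmation.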